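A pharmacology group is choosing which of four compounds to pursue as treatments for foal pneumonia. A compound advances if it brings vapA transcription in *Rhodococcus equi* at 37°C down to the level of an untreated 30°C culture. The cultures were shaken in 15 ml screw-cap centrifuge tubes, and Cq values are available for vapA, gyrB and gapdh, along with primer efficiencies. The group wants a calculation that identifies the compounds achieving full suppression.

Begin with how a Cq arises. A starting quantity N, amplified by a factor A per cycle, reaches threshold when N × A^Cq equals a constant. Relative quantity is therefore:

Q = A^(baseline Cq − test Cq).

Dividing out RNA input with stable reference genes gives:

R = Q(vapA)/√[Q(gyrB) × Q(gapdh)].

Full suppression should mean R = 1. However, plastic can induce vapA at 30°C. If it multiplies the true baseline B by v, a treated culture expressing T gives R = T/(vB). Since v can reach several dozen, a weak compound could pass. Because v differs even among lots of one product, you must establish B directly.

1. Specify glass for all growth. Raise overnight starters in brain heart infusion near pH 7, at 30°C and 200 rpm.
2. Dilute to OD600 0.1, using 3 ml per loosely capped 16 mm glass tube. Prepare three independent cultures each for the 30°C baseline, the 37°C control and every treatment, with matched solvent.
3. Collect at one growth phase, selected from a pilot curve. Verify that pH has not dropped and stabilize RNA promptly, limiting plastic contact to a brief spin.
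4. Compute R with each gene's measured A and the 30°C glass baseline.
5. Look for an untreated temperature contrast of order a hundredfold, setting limits from your replicates. The baseline should have low, measurable transcript and no VapA on an immunoblot. If the contrast is narrow, examine the vessels first.
6. Advance compounds whose R falls within a preset margin of 1.

Any plastic needed for later screening must satisfy v ≈ 1. Test several tubes per lot against glass at 30°C with identical fill and shaking, and record and use only lots agreeing within replicate scatter. This also applies to PTFE, autoclaved or siliconized tubes.

The effect has limited documentation and no known mechanism. Its size in flasks or exponential cultures requires your own comparison.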